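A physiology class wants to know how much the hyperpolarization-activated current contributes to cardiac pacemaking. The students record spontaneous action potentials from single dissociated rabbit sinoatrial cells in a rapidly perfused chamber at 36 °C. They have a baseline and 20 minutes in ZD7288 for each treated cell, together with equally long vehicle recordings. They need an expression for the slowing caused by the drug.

The usual calculation compares the final rate with baseline, and it understates the effect if block is still developing. To see when that matters, write the remaining current as I(t) = I(0)[1 − b(t)], where b is fractional block. The measured rate depends on I(t), so it represents firing without the current only when b approaches one.

Three processes govern that approach: bath exchange, movement through tissue, and action at the cell. In thick, cool spinal slices, the total can reach 70–90 minutes for 10 µM ZD7288, with tissue penetration probably contributing.

These cells are dissociated, which removes the tissue step. Rapid perfusion makes exchange brief, and action on a warm, exposed cell takes minutes. The ordinary 20-minute endpoint is therefore appropriate.

Average the last five minutes and calculate slowing as S = 1 − rate(final)/rate(baseline). Calculate S for vehicle cells too, and compare the groups to account for rundown. Extra slowing supports a contribution from the current, although ZD7288 can also affect other channels.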